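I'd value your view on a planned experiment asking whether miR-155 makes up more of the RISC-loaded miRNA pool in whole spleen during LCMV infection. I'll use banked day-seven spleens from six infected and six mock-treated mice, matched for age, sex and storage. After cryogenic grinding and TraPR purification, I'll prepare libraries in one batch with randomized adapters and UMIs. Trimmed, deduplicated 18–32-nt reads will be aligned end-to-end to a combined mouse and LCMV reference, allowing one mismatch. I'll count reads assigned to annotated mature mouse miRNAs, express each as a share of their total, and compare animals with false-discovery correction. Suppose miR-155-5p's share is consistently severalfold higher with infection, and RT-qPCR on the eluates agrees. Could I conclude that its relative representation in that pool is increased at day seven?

The proposed conclusion depends on miR-155 keeping its place in the Argonaute-bound pool between the living spleen and the sequencer. Loaded miRNAs are well protected and dissociate slowly, and cryogenic grinding leaves little opportunity for degradation or exchange. TraPR then lets these complexes pass while retaining free RNA on the resin. Banked frozen tissue suits this method, and matched storage makes a systematic difference in preservation unlikely.

After release from Argonaute, each RNA faces ligation and amplification biases. Randomized adapters and UMIs reduce these, and remaining sequence preferences should be similar across a single batch. Infection could alter trimming or tailing, causing some reads to fail end-to-end alignment with one mismatch. However, producing a consistent severalfold artefact would require very large differential losses, and agreement from RT-qPCR, which does not depend on that alignment, argues against it. Viral fragments are also an unlikely explanation, since the combined reference identifies them and the denominator includes only mature mouse miRNAs.

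The spleen itself changes greatly by day seven. Activated lymphocytes rich in miR-155 expand, while other populations and their characteristic miRNAs may decline. Either process could raise the share of miR-155 without a matching increase inside any given cell. That would undermine a claim about induction per cell, absolute abundance or target repression. The stated claim concerns relative representation in whole spleen, however, so these processes are possible causes of the result and do not invalidate it. Likewise, a total RNA comparison would be needed only to claim more efficient loading.

Given the supposed results, it is reasonable to conclude that miR-155-5p makes up a larger share of the RISC-loaded miRNA pool in whole spleen at day seven. The risk that handling or counting would create a change of that size is low, and confidence in this reading is high. The experiment should go ahead as planned.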